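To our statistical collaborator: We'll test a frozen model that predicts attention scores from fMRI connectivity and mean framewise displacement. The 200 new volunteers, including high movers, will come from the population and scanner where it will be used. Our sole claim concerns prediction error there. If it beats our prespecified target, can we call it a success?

Overfitting is the obvious concern, but the model is frozen and the volunteers are new.

Your design does reduce a complicated nuisance to an average, which lets its other properties pass for signal. Jerky and steady movers can share a mean displacement, so their differing artifacts can be mistaken for brain correlates of attention.

That mistake, however, requires a claim about where the signal comes from, and you make none. Movement patterns may well help your model. They will also be present in the people on whom it will be used, so the measured error remains the relevant one.

Go ahead with mean displacement as planned. Apply the model once, calculate the error and its confidence interval, and report success if it meets your prespecified criterion.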